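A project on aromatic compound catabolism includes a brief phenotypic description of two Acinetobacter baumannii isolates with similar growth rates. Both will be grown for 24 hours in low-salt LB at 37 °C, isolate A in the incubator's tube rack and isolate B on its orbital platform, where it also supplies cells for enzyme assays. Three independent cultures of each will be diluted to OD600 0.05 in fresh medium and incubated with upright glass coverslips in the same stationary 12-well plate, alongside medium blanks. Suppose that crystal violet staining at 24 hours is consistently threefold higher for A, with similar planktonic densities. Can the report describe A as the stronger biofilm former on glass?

I need to decide whether the threefold difference belongs to the isolates. Similar growth rates and planktonic densities make a simple growth advantage unlikely. The shared plate and medium blanks deal with incubation conditions and background staining, while upright coverslips limit the contribution of settled cells. Three independent cultures make a one-off accident unlikely too.

The inocula, however, have different histories. A spends 24 hours standing in a rack, and B spends them shaking. For a strict aerobe such as A. baumannii, that is a substantial difference. A static tube develops an oxygen gradient and favours growth at the air–liquid interface, where cells can form a pellicle rich in pili and matrix. The shaken culture is better aerated and probably at a different stage of growth. A could thus enter the assay already adhesive, or carrying aggregates, for reasons unrelated to its genotype.

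Would dilution and another day of growth erase that? Going from OD600 0.05 to a final density of around 1 or 2 takes only four or five doublings. More importantly, attachment begins in the first hours, while the cells still carry the surface structures they made in the preculture, and an early lead can persist as attached cells multiply. Static growth could also enrich adhesive variants that remain so after dilution. Matching optical density does not match any of this, and similar planktonic densities say little about the attached population. I cannot say that preculture would produce a full threefold effect, but nothing here excludes it, and every replicate repeats the same pairing of isolate and condition.

The risk of attributing a preculture effect to the isolate is too substantial for me to call A the stronger biofilm former yet. I would run the assay with both isolates precultured identically, most simply by putting A's tubes on the shaker beside B's. If A still stains more strongly, the report can use that description for those conditions.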